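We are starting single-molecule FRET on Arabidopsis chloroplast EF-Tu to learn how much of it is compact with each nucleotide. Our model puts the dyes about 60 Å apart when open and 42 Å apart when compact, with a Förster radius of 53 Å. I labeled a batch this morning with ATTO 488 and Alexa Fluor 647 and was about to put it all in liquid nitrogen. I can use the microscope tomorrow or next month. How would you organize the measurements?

Take tomorrow's slot and keep your working protein out of the nitrogen. EF-Tu carrying these dyes can gain a population at efficiency 0.9–1 after thawing, even when flash-frozen in 25% glycerol. That observation concerns one protein and dye pair, and its cause is unknown, so you need to find out whether your homolog behaves similarly.

1. Leave enough for tomorrow on ice, protected from light. Freeze the surplus as a backup.
2. Locate the real states using E = 1/[1 + (R/R₀)⁶]. Your distances give about 0.32 and 0.80. Because peaks are broad, the artifact could blend into the compact one and enlarge it.
3. Equilibrate separate samples with GDP and a nonhydrolyzable GTP analog. Start from the usual EF-Tu conditions of 0.5–1 µM protein and 10 mM nucleotide for two hours at 37 °C, checking that the plant protein tolerates this. Reading straight after GDP addition can overstate the compact share.
4. Dilute to 50–100 pM with 1 mM nucleotide and 0.1 mg/mL BSA, and record replicate histograms. These never-frozen data are your reference.
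5. Run GDP first at every session and on each thawed tube, since a mostly open sample reveals extra high FRET best. Among doubly labeled molecules, count the fraction above 0.9. An increase beyond the spread of fresh replicates means you should label again. Trimming the histogram would remove genuine compact molecules too.
6. Verify that the analog shifts the population toward compact, and repeat for at least three measurements from two purifications.

For next month, plan another small labeling just beforehand, preferably from a recent purification, because nobody can promise that today's batch will last on ice. One satisfactory thaw says little about the next tube. If thawed samples repeatedly match fresh ones, however, frozen storage is reasonable for your protein.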